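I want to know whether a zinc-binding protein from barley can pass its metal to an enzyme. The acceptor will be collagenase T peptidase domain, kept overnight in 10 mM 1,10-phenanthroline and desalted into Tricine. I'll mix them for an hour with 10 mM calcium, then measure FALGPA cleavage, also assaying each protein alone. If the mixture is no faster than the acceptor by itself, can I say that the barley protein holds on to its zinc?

Any plant protease carried along would show up in your donor-only assay, so leave that worry aside. Notice instead that you are inferring delivery from the recipient's response. A negative is ambiguous in any such test, because emptying the recipient may also have destroyed its ability to respond.

Your acceptor is at risk of exactly this. Phenanthroline used that way can eliminate about half its activity beyond rescue by zinc salt, calcium or both. A distorted active site has been proposed but not demonstrated. Even an excellent donor would then appear to give up nothing.

You can't draw that conclusion until the acceptor is shown to reload, and EDTA is more likely to leave it able to. As laboratories have had inconsistent results, check both chelators at 10 mM overnight at 4 °C, including a mock. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, and try 10 µM ZnCl₂, 10 mM CaCl₂, both and neither. EDTA-treated enzyme should keep some activity and rise roughly fourfold with both. If it does, use that batch with calcium throughout, and read your donor between the calcium-only baseline and the zinc-plus-calcium control.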